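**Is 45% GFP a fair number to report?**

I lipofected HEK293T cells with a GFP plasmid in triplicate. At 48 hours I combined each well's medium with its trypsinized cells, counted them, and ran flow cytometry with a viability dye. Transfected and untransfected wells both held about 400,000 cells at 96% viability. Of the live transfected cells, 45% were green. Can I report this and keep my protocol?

**Best answer:** Yes. Lipofection can drive sensitive cells into caspase-dependent apoptosis, a loss you would miss by inspecting only attached cells. When that happens, adding a pan-caspase inhibitor such as Q-VD-OPh shortly before the complexes and leaving it in can improve both survival and expression. However, you included the floating cells, and both number and viability matched the untransfected wells, so there is no extra death to prevent. Keep your protocol and report 45% of viable cells. Your yield is 400,000 × 0.96 × 0.45, or about 173,000 live, green cells per well.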